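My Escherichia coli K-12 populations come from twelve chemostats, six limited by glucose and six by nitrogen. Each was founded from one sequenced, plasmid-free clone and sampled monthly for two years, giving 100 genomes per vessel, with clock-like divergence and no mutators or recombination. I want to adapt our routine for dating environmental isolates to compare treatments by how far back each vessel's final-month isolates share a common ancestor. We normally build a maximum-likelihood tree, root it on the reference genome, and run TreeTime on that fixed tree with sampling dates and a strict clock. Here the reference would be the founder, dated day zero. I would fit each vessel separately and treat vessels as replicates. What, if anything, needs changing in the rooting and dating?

Rooting on a reference is ordinarily questionable because the reference is just another relative, often with its own long branch. Here it is the sequenced ancestor of every isolate, with a known date, so it supplies both the correct root and a true calibration. The final-month ancestor is a separate node that remains free to fall later. TreeTime can reroot by default, however, which would discard that knowledge.

The strict clock is supported by the observed divergence and the absence of mutators, and without recombination one tree per vessel is appropriate. Nitrogen and glucose limitation may produce different substitution rates, but separate fits accommodate that and return comparable calendar times.

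Resolution deserves a rough check. Assuming three to seven generations a day, two years gives about 2,000–5,000 generations. At roughly 0.001 mutations per genome per generation, each lineage would gain a handful, with selection probably adding more. Individual dates may thus be uncertain by months. Fixing the tree omits some uncertainty, but rearrangements among the final isolates do not change which node contains them all, and independent dating errors will appear in the scatter among the six vessels per treatment. Small treatment differences may go undetected, but another dating method would have no more mutations to work with.

If sampling was even, there are only about four final-month isolates per vessel. They could miss a rare, deep lineage, but the stated target is the ancestor of those isolates, so the estimate still answers the question. Selective sweeps could make that ancestor recent, and prolonged coexistence could push it towards day zero. Both would be real outcomes of the treatments.

The routine is suitable, and I recommend proceeding with separate strict-clock fits and vessels as replicates. Just ensure that the root stays at the founder itself, at day zero, using TreeTime's --keep-root option.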